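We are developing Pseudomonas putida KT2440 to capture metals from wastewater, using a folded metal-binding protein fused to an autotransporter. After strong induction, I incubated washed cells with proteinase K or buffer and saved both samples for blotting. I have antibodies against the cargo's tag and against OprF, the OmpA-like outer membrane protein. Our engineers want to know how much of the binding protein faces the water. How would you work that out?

Most people would check that OprF survives and count all the missing fusion as external. However, an overproduced fusion can weaken the outer membrane and be digested inside the cell. In E. coli, OmpA can look nearly untouched while a soluble periplasmic protein drops by almost half. That evidence covers few constructs and may not carry over to OprF, so measure leakage in your own strain.

Obtain an antibody that recognizes a soluble P. putida periplasmic protein, such as SurA, and verify that proteinase K destroys this protein in lysed cells. Probe your saved samples and fresh replicates for both marker and cargo. Call their treated-to-buffer ratios S and F, respectively.

Only an F clearly lower than S supports exposure. You can then give the engineers 1 − F/S as an unvalidated approximation that assumes both proteins are equally vulnerable inside. If S is low, withhold the number and reduce induction. Cargo that resists digestion will make the estimate too small.

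Finally, confirm by staining unpermeabilized cells, using displayed and periplasmic versions of the tag as controls.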